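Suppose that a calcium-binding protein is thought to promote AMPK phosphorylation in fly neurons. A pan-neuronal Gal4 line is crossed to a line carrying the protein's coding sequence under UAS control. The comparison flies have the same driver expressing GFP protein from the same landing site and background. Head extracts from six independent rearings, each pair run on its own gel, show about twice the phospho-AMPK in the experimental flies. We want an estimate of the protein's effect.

Divide the normalized experimental signal by that of the GFP-expressing flies on the same gel, and take the geometric mean across rearings. The existing control is sufficient, as we can see by considering what produces a band.

Write the phospho-AMPK signal, divided by total AMPK, as

S = k × B × D × H × G,

apart from random error. Here k is the gel's detection factor, B is the baseline for that background and rearing, and D is the effect of Gal4 driving a transgene. H is the effect of expressing an RNAi hairpin, and G is the specific effect we seek.

In a neuronal knockdown, H can be roughly two to three even for a hairpin without a fly target. A control lacking a driven hairpin then yields the ratio H × G, which is why knockdowns need a driven non-targeting hairpin to cancel H.

In the present cross, both transgenes encode proteins and neither is a hairpin. Hence H = 1 in both groups. Taking G = 1 for the GFP reference gives

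R = (k × B × D × G) / (k × B × D) = G.

The usual ratio therefore estimates the desired quantity, and the procedure follows.

1. Quantify unsaturated bands and subtract their backgrounds.
2. Calculate S for every sample, checking total AMPK against the loading control for changes in abundance.
3. Form R for each of the six pairs and take its natural logarithm, which makes multiplicative errors additive.
4. Find the mean m and standard deviation s of those logarithms.
5. Report exp(m), with 95% limits exp(m ± 2.57 × s/√6), where 2.57 is the t value for five degrees of freedom.

An interval wholly above one supports the conclusion that overexpressing this protein raises head AMPK phosphorylation, by the factor calculated.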